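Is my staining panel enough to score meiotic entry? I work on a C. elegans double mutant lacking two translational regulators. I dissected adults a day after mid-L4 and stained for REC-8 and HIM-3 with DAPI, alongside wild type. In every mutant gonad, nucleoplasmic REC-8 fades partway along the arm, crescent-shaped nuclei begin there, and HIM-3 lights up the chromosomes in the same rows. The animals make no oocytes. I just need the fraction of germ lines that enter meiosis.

Yes, you can score the slides you have. This panel becomes misleading when a mutant loses its HIM-3 signal while still entering meiosis. That happens in gld-1 gls-1, where entry has to be scored from phospho-SUN-1 together with REC-8 and nuclear shape. Your mutant displays HIM-3 exactly where REC-8 falls and crescents begin. All three readouts agree, so an additional antibody is unnecessary.

Follow each intact gonad from its distal tip. Mark it positive when you reach a strong drop in nucleoplasmic REC-8 accompanied by crescents and chromosomal HIM-3. Residual REC-8 on chromosomes is normal. A negative gonad would retain nucleoplasmic REC-8 along its whole length, with no meiotic nuclei or HIM-3 staining. Divide the positives by the total scored, and report that fraction with the markers for each genotype. From your description, all your mutant gonads qualify.

The lack of oocytes does not alter the score, because cells can begin meiosis and later stall or leave it. Just limit your conclusion to entry, since this score does not establish normal axes or completion.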